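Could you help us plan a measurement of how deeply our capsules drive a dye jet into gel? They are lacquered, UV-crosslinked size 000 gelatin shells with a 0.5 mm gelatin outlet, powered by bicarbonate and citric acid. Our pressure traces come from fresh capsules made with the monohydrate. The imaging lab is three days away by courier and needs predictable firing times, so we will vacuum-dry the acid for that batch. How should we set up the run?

Your traces describe undried acid, but you will ship dried acid behind a gelatin outlet. That change could cost over half the pressure driving your jet. Lacquer admits little water, so removing the acid's water slows gas production. The soaking outlet appears to weaken in the meantime, and gives way at a lower pressure.

If later firing were acceptable, I would keep the monohydrate and dry only the air. Since timing matters, protect the outlet before measuring any depths.

1. Vacuum-dry the acid at 55 °C for three nights.
2. Replace the lacquer beside the powder with a more water-permeable polyurethane. Expect this to help only together with step 4.
3. At 15–19% relative humidity, mix 1.2 parts bicarbonate with one part acid by mass, load 420 mg per shell, and close the seam with UV-curing glue. Dried acid still needs dry air.
4. Dip the body and outlet three times in a 7% ethanol solution of an enteric polymer that dissolves above pH 5.5. This is the crucial step, and can double burst pressure or better.
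5. Heat-seal the finished capsules in foil in the same dry air. Ship at room temperature without desiccant to avoid brittle shells.
6. Allow 30 minutes in simulated gastric fluid for pressure to build, then transfer to intestinal fluid with the outlet facing the gel. Shells can rupture after about an hour in acid.
7. First put at least five fresh and five stored capsules through this sequence with a pressure sensor. Log assembly humidity, lag, slope and failure site, and confirm that the absolute pressure meets your needs.
8. Set the camera window from the stored capsules' firing times, then measure dye depth.

The recipe has only limited benchtop support, so repeat the pressure check if delivery slips.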